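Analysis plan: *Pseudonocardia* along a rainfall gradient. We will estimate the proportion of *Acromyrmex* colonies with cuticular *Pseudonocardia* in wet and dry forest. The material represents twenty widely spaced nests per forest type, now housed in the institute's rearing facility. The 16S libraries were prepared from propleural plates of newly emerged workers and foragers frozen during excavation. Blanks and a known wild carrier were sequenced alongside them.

Detections can overstate natural cuticular carriage when workers have lived in captivity or when extracts include the gut. These libraries derive from isolated plates of workers frozen at excavation, so neither source applies, and the colonies' present housing is irrelevant. We will therefore score detections directly, judging weak signals against the blanks and the known carrier. With the colony as the unit of replication, we will report prevalence in each forest type with exact binomial 95% intervals and compare the two using Fisher's exact test.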